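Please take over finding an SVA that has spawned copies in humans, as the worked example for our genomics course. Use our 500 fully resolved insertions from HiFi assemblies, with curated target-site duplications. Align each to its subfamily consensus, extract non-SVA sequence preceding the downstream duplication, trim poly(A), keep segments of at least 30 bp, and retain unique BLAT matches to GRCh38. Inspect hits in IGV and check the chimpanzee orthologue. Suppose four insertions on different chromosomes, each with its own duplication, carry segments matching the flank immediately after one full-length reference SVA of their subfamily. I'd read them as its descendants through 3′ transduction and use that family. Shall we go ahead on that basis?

Transcription can run past an SVA's weak polyadenylation signal, so that its new copies carry a piece of downstream DNA. The question is whether anything else could place the same flank inside four separate insertions.

Segmental duplication could copy an SVA with its neighbourhood, but it would preserve the original target-site duplication. Here each insertion has its own, with the extra sequence lying inside it, which indicates independent retrotransposition events. Assembly chimeras or misplaced boundaries are unlikely to produce the same structure four times in resolved, curated HiFi sequence. Chance matches are also improbable once poly(A) is trimmed and unique hits are required, particularly when all four land immediately after a full-length element of the right subfamily.

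A subtler possibility is that the reference SVA is a sibling, and that its apparent flank is itself transduced sequence from another source. In that case, the segment should normally occur at least twice in GRCh38, once beside the sibling and once at its original location. This holds even if the true source SVA is absent from the reference, because its flanking DNA would still be there. The uniqueness filter therefore argues against this explanation. The original locus could be missing altogether, but inspection in IGV and the chimpanzee orthologue should show whether the segment is native to the candidate site.

Some of the four might have arisen through an intermediate copy that inherited the tag, but they would still be descendants. The source might also be inactive today, which does not affect a claim about past copying. The filters will miss families with short or repetitive transductions, but only one good example is needed.

I would go ahead as planned and use this family. The pattern would make descent from that SVA locus through 3′ transduction very likely, and the remaining risk of misassignment is small.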